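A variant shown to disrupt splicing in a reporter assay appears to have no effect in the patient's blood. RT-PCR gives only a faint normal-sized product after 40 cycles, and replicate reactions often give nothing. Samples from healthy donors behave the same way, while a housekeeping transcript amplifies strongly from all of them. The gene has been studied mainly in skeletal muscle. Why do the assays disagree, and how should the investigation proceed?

The gene is most likely barely expressed in blood, so the blood test is uninformative and does not contradict the reporter. Sporadic products at 40 cycles, in healthy donors too, suggest only a few template molecules per reaction, while the strong housekeeping signal argues against poor RNA. The normal band could simply come from the other allele in a heterozygote, especially if the abnormal transcript undergoes nonsense-mediated decay.

Check expression of the gene and the relevant exons in GTEx, then run the same primers on commercial skeletal muscle RNA. A strong product at around 30 cycles confirms that the tissue is the problem, whereas failure there means the assay needs redesigning.

Next, seek patient muscle, asking first whether a frozen diagnostic biopsy is already stored. Amplify across at least one exon on either side of the predicted event, alongside control muscle and minus-RT reactions, and sequence the products. A heterozygous exonic marker will show whether one allele is being lost.

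Without muscle, use fibroblasts if they express the right isoform, or otherwise MyoD-converted fibroblasts or iPSC-derived myotubes. Cultured cells also let you block decay with cycloheximide. Nested PCR on blood sometimes works, but at this abundance a normal result would remain unreliable.

For now, report the reporter result as evidence of a splice effect that awaits confirmation in patient tissue.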